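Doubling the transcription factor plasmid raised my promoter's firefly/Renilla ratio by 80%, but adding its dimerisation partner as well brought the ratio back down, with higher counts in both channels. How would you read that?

My best bet is that the partner is raising your Renilla control, so the lower ratio doesn't by itself show repression. Both channels went up, which means Renilla rose proportionally more than firefly. If the ratio went right back to baseline, Renilla gained about 1.8 times as much as firefly did. There are three readings worth considering:

1. The dimer activates the Renilla promoter. TK, SV40 and CMV all respond to plenty of transcription factors, so your promoter could be more active and still give a lower ratio. The fix is a different control promoter, or normalising to total protein.
2. Those wells had better transfection or more cells, and the partner really does reduce activation. This is especially plausible if the extra plasmid changed the total DNA or the DNA to reagent ratio. The partner might form a less active heterodimer or draw the factor away from your site. Fill every condition to the same total with the matching empty vector.
3. One of the channels is outside its linear range. Firefly nearing saturation would flatten while Renilla kept rising. Rereading a 1:10 dilution of the lysate will settle that straight away.

For the next run, I'd compare empty vector, factor alone, partner alone and both together, with two or three partner doses. Run each against your promoter and a version with the binding site mutated, or a minimal promoter if you have no mutant. Keep Renilla low, at about a tenth to a fiftieth of the firefly plasmid, and add a little GFP plasmid to parallel wells to count the fraction of cells transfected.

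Then look at the raw channels before the ratios. If Renilla rises with the pair while cell number and transfection stay level, the control is responding. If Renilla steadies once DNA is balanced, and the partner lowers firefly only with the intact site, you have real antagonism. In that case, blot for the factor to check that the partner isn't simply reducing its expression.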